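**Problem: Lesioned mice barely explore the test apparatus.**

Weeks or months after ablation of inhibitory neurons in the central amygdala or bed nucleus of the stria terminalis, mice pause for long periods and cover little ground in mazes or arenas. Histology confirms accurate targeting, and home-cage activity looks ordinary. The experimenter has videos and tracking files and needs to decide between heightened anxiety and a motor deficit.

**Possible cause:** These lesions can produce epilepsy in one to two months. Seizures can pass for freezing, and postictal suppression slows animals afterward. Because entering a new environment appears to trigger episodes, normal behavior at home does not clear them.

**Action:**

1. Have a blinded observer inspect the footage, including transfers, for facial movements, nodding, forelimb clonus, rearing with clonus and falls. Look up unexplained deaths.
2. Repeat the assay with synchronized video and EEG in lesioned and control mice. This is the essential step, since cameras miss subtle seizures. Record from several days beforehand through transfer and testing.
3. Compare each pause with baseline and control EEG. Look for spikes and for large discharges followed by flattening.
4. Give seizure incidence, and calculate exploration both including and excluding the time from seizure onset to EEG recovery.

**Cautions:** A brief clean recording cannot exclude sporadic or deep seizures, and epilepsy may alter behavior between attacks. Evidence is limited to male mice and the novelty trigger is unquantified, so compare home-cage and test seizure rates yourself.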